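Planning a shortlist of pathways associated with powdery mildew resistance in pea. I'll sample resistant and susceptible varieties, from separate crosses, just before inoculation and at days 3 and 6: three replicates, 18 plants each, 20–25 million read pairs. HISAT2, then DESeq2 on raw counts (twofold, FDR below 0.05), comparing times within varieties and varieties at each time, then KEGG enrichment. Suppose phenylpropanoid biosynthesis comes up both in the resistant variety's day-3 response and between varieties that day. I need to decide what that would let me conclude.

My first thought is whether weak, noisy transcripts could fill the lists. With three well-pooled replicates and 20–25 million read pairs, that seems unlikely. DESeq2 models count uncertainty, so low-count genes seldom pass both thresholds, and false hits would have to cluster in one pathway. Using expressed genes as the enrichment background covers most of the remaining bias.

Then I wonder about ancestry, since varieties from separate crosses differ at many loci unrelated to mildew. That could explain the between-variety enrichment, but a fixed difference cannot produce a change over time within the resistant variety, and the pre-inoculation comparison shows what was already there. Without mock plants, three days' growth or handling could contribute to that change, though infection is the likelier driver for such a well-established defence pathway.

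I would therefore shortlist phenylpropanoid biosynthesis as a pathway associated with this resistant variety's response at day 3. Because enrichment has no direction, I would check that overlapping genes drive both results and are higher in the resistant plants before calling it stronger induction, which a variety-by-time contrast can test in the same data. Showing that it causes resistance would take segregation or perturbation experiments, but the evidence is enough for a shortlist.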